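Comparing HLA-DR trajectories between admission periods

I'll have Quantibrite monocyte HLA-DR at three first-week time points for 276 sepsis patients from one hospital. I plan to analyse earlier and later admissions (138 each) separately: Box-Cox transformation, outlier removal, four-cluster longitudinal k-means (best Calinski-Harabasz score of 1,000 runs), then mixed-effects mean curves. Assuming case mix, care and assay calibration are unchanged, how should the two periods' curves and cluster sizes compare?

K-means will return four clusters whether or not four distinct patient types exist, so could each period produce its own arbitrary shapes? That would require chance variation to dominate the data. Here, patients differ widely in HLA-DR level and recovery, their repeated measurements are correlated, and both periods sample the same population. With 138 patients and only three time points, each analysis should capture the same main differences in level and slope. Taking the best of 1,000 runs largely removes dependence on starting points, although sampling variation remains.

Expect broadly similar mean curves and cluster sizes once you match clusters by shape, since their numbering is arbitrary. For a cluster holding a quarter of patients, sampling alone gives a standard error of about five percentage points for the difference between periods, and shifting boundaries add to that. Gaps of roughly ten points would be unremarkable, and the smallest cluster's curve will agree least well. Such agreement would support a reproducible description of the trajectories, even if they lie along a continuum.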